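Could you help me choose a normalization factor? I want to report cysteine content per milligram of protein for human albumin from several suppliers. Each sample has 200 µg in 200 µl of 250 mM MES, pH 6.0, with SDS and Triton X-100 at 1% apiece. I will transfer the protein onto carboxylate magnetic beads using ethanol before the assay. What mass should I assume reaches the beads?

Denatured albumin binds almost completely under these SP3 conditions, with less than a tenth left dissolved. Provisionally assume 180–200 µg. Expecting heavy loss from charge repulsion or folded albumin's ethanol tolerance would shrink your denominator and inflate every result.

Stay at pH 6.0. Give each sample five minutes with 40 µl of 50 µg/µl beads, five shaking with 400 µl of absolute ethanol, and two on the magnet. Then refine the estimate as 200 µg minus supernatant concentration times volume, calibrating in the same detergent and ethanol mixture. Account for any washing losses separately.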